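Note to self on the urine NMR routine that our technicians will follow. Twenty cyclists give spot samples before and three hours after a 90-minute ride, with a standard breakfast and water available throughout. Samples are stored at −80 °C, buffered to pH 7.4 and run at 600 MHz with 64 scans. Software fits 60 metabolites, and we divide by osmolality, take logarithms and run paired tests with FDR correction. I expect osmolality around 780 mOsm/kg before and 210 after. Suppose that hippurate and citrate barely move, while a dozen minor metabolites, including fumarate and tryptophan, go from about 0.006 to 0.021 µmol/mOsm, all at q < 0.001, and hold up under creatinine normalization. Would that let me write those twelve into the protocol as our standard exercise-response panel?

The first suspect is the divisor, since osmolality falls about 3.7-fold while the twelve metabolites rise 3.5-fold. Undoing the normalization gives 0.006 × 780, or about 4.7 µM, before the ride and 0.021 × 210, or about 4.4 µM, afterward. The software would therefore be reporting almost the same concentration in concentrated and dilute urine.

Dividing by osmolality removes dilution when a signal is strong enough to follow it, but introduces dilution when the fitted value has stopped falling. Hippurate and citrate, typically at hundreds of micromolar or more, belong to the first case, and their stability argues against osmolality simply being a poor reference after exercise. A few micromolar, however, is around the typical quantification limit for 64 scans at 600 MHz, and crowded regions are worse. There a fit can return a small positive value from noise, baseline or neighboring peaks, whatever is actually present.

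The supporting evidence cannot separate this from biology. Creatinine also falls with dilution, so dividing a constant floor by it produces a similar rise. The small q values show consistency, which an artifact would have if nearly every rider's urine became more dilute. Buffering and frozen storage apply to both time points and offer no obvious route to this pattern. Exercise or breakfast could truly raise some of these compounds, fumarate included, but twelve rising by just enough to cancel the dilution would be a considerable coincidence.

A quantification floor is thus the most likely reading, though it remains an inference, and that result would not justify writing the twelve into the protocol. Before adopting any, dilute several pre-ride urines from about 780 to 210 mOsm/kg and below, then run the unchanged routine to see whether water alone reproduces the response. Spike the same dilute urine with known amounts to set a quantification limit for each compound, and admit only metabolites that exceed it at both time points and still change.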